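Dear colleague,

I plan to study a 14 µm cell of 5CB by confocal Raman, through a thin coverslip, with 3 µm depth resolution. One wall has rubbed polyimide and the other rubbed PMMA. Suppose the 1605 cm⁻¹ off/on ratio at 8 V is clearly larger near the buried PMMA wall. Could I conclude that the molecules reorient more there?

Dear colleague,

Most people would worry about blurring the walls together, but your resolution separates them comfortably.

My concern is that your stimulus also affects how the signal gets out. A readout altered in this way can misrepresent the underlying event. There is a similar pattern, of unknown cause, in mutant worms whose germ cells enter meiosis without displaying its customary marker.

In your cell, switching changes the refractive index and thus the focus. If the buried position loses more light, its ratio rises, and you would blame PMMA for a largely optical gap.

So raw ratios cannot establish that conclusion. Include the polarisation-insensitive 625 cm⁻¹ band, divide the 1605 cm⁻¹ intensity by it in each spectrum, and recompute both off/on ratios. Report greater reorientation near PMMA only if the difference still exceeds its uncertainty, counting the noise in both bands.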